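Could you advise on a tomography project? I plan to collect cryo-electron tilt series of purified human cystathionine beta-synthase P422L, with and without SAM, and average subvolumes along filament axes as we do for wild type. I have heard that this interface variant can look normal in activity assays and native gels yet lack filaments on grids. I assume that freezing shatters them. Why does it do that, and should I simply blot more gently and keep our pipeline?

A quick average along filament axes would misrepresent this sample. Without ligand, P422L gives dimers and occasional tetramers, leaving no filaments to trace. With SAM it gains some short filaments, but averaging only those would describe a minority and discard most of the protein.

I would not assume that freezing is responsible. The likelier explanation is that the substitution loosens the contact between adjacent dimers. Your idea remains plausible, in the form of a delicate domain that fails as the grid is made. P422L does unfold at a lower temperature than wild type, but so do variants engineered to be dimeric, so that hardly decides between the two. Gentler blotting may therefore gain you nothing.

The normal assays are easier to explain. Dimers catalyze and respond to SAM on their own, and an ordinary gel pattern is no guarantee of filaments in ice. Here is how I would proceed.

1. Bring P422L and wild type to the same concentration in the same buffer, and prepare each with and without SAM.
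2. Look for precipitation after adding ligand. Another interface variant, Q526K, comes out of solution with the activator.
3. Freeze all four samples as you would for tomography, and take a few untilted micrographs of each. Wild type tells you whether your preparation supports filaments.
4. Where only wild type has them, try ordinary single-particle collection ahead of tilt series. Blob-pick at the size of a dimer, and extract in a box 1.5–2 times its longest axis.
5. Add a larger pick for pairs of dimers, then classify and refine without helical symmetry.
6. Handle any short filaments in the SAM sample as a separate, minor population.

Keep the axis-based pipeline for wild type, and use your first P422L session for the four-sample comparison.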